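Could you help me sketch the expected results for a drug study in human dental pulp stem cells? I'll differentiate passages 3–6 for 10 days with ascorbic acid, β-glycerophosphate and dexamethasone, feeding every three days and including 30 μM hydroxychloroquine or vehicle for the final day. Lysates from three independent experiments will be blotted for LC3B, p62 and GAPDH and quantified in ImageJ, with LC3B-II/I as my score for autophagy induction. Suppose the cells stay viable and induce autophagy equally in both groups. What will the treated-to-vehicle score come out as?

Let's draw the pathway first. LC3B-I is lipidated to LC3B-II as autophagosomes form, and the LC3B-II inside them is destroyed after delivery to lysosomes. The band we see therefore reflects both production and removal. We have fixed induction as equal, which would give a treated-to-vehicle score of one if removal were also equal.

But hydroxychloroquine is a weak base that accumulates in lysosomes and impairs autophagosome clearance. Is the exposure enough to matter? Autophagosomes normally turn over in tens of minutes to a few hours, and we are applying 30 μM, a typical blocking concentration, for a whole day. Even partial inhibition should leave a substantial backlog. For the score to stay near one, these cells would need almost no autophagic turnover, which is unlikely during osteogenic differentiation.

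Could the denominator cancel this? LC3B-I would have to rise in proportion, but it sits upstream of the block and usually changes much less. A faint LC3B-I band can make our ratio erratic, so that affects the size more than the direction.

We should therefore expect a score clearly above one, as a rough estimate two- to fourfold, despite identical induction. Sketch a stronger LC3B-II band, probably more p62, and steady GAPDH, and label this as impaired degradation. To compare induction, we can split each group with and without saturating bafilomycin A1 for the last two to four hours and measure LC3B-II/GAPDH. Because the treated cells start with a backlog, a short time course of new accumulation under full blockade will be more informative than the final level.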